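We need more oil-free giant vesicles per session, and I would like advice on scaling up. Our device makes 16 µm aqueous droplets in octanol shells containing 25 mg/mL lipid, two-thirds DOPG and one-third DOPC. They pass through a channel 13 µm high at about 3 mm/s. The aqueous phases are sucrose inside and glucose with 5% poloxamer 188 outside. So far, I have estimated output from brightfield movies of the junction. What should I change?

The natural first move is to turn up the pumps, but more droplets need not mean more vesicles. Your movies stop before the risky step. With no glycerol present, 5% poloxamer can burst droplets as they shed their octanol. Whether it will for you is uncertain, because labs see anything from routine success to almost no survivors, without a known explanation.

Begin with a short collection using an encapsulated dye and a membrane stain. Plenty of filled vesicles means the surfactant can stay. Loose oil, escaped dye and scarce vesicles mean you should try cutting it to 0.1% w/v externally, with 0.02% internally.

Once vesicles survive, see whether oil still clings to them. Fast flow can hinder its release, so aim for about 1 mm/s and 30 seconds in the channel. Keep the present height, which confines the droplets well, and gain throughput through extra width. For continued stalling without salt, add lipid or anionic charge before resorting to a one-minute spin at 2,000 × g. Only one setup backs these adjustments, so recount after each.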